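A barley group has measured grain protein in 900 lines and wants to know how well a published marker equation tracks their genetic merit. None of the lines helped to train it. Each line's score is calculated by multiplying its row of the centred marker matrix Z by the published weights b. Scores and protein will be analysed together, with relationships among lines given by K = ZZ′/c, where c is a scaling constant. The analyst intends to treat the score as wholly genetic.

The same Z builds both the scores and the relationships. With a recorded pedigree, genotype or parentage errors make scores depart from the assumed relationships, so a residual must be estimated. Here the score vector is s = Zb, which lies in the column space of Z, and hence of K. Even a miscalled marker enters both alike. Thus s = mean + g holds exactly, leaving no remainder.

Proceed as intended, fixing the score's residual variance near zero and omitting the residual covariance. With a denoting genetic merit for protein, estimate the genetic correlation as cov(a,g)/√[var(a) × var(g)].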